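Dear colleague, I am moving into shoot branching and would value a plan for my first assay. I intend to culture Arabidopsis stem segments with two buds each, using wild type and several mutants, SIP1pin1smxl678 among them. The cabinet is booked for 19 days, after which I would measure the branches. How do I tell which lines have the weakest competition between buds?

Matching branches arise when buds grow together, but also when they take turns. In SIP1pin1smxl678, one often dominates and halts before its partner grows. This lowers the usual score, longer length divided by combined length, and conceals the early dominance.

Your other mutants need not behave alike, so measure both buds daily in every line. For each segment, graph upper against lower length and connect the days. A path running along one axis, then bending toward the diagonal, shows turn-taking. Wherever you see that, publish the paths with the scores and do not call a low score weak competition.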